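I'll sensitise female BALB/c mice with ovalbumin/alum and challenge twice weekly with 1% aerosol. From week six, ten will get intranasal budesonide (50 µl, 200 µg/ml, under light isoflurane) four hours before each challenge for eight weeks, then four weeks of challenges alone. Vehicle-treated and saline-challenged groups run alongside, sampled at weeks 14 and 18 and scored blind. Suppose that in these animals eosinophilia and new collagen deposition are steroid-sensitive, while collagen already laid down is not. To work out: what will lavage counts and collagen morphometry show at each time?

Each instillation contains 10 µg of budesonide, or roughly 0.5 mg/kg for a 20 g mouse. A 50 µl volume under anaesthesia is readily aspirated, and even if only a third reached the lungs, about 3 µg would be a substantial local dose of this potent steroid. Four hours allows its transcriptional effects to develop before each challenge. The concentration exceeds its water solubility, so a suspension needs mixing before dosing, but delivery would have to fail badly to abolish the effect. Underdosing is unlikely.

The handling has effects of its own. Isoflurane, instilled liquid and any surfactant or cosolvent can mildly irritate the airways or alter recruitment, but these are brief exposures shared by the vehicle group. They should be small beside the allergen response and cannot explain a difference between drug and vehicle.

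Prolonged ovalbumin exposure can also weaken eosinophilia and slow fibrosis. This may narrow the late differences, so comparisons should use the concurrent vehicle group. It would erase the rebound only if those controls had themselves become nearly unresponsive, which their counts would show.

At week 14, budesonide-treated mice should have far fewer lavage eosinophils and lower total counts than vehicle-treated mice, approaching saline values. Their collagen should be intermediate, remaining near the level reached at week six, above saline but below vehicle. That residual collagen reflects deposition before treatment, although demonstrating arrest directly would require a week-six group.

At week 18, four weeks of unprotected challenges will have far outlasted the drug, so eosinophils should have returned towards the concurrent vehicle level. Collagen deposition should also have resumed, putting it above the treated week-14 value but probably still below vehicle, because eight weeks of accumulation were prevented. That gap will narrow if deposition in the vehicle group has plateaued. Lavage should thus lose the treatment benefit quickly, while collagen retains part of it.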